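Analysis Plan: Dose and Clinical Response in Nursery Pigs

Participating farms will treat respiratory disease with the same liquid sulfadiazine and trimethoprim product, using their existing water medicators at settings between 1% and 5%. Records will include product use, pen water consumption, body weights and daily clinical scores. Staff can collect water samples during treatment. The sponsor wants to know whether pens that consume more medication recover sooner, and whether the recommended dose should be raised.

Exposure will enter the response model as two separately measured doses. We will not derive either from product use or from the other ingredient. Concentrated stock can deliver a sulfonamide almost fully yet supply only a small fraction of its trimethoprim, without looking abnormal. Pens recorded as receiving the combination could be drinking essentially one drug, and their slow improvement would be misread as evidence that the recommended dose is too low.

Both compounds will be assayed in stock and at several drinkers per farm, before every stock change and approximately 1, 4, 8 and 12 hours afterwards. Each daily dose will equal drinker concentration (mg/L) multiplied by consumption (L/kg), summed across intervals.

Where one compound remains well below target, we will try weaker stock at a higher pump setting and repeat the assays before recommending any dose increase. Plasma will be checked before benefit is attributed to both drugs.

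Selective loss is sparsely documented and may differ for this product, so no standard percentage will be imputed. Unassayed doses will appear as "not determined", with a footnote giving the nominal dose and warning that delivery may have been far lower.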